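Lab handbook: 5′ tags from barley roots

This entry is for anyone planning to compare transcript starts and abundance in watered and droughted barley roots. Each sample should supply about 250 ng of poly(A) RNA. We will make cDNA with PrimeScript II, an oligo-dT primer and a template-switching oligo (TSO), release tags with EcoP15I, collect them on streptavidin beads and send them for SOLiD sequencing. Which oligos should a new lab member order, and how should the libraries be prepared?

1. Order both the oligo-dT primer and the TSO with 5′ biotin-TEG. This is the choice most easily missed, as labeling only the TSO seems the natural way to collect 5′ ends. Expect an unlabeled oligo-dT primer to yield byproducts that contain its sequence, and expect biotin-TEG to suppress them. The advice comes from practical experience, and the mechanism is unsettled.

2. Give the primer an EcoP15I site and 20 dT bases. Give the DNA/RNA TSO an EcoP15I site, three 3′ riboguanosines and its own PCR handle, so that the two cDNA ends can be told apart later.

3. Reverse-transcribe more than 100 ng of poly(A) RNA in 10 µl with PrimeScript II and 1.2 µM of each oligo. Incubate for 60 minutes at 42°C to copy the RNA and add the TSO handle.

4. Hydrolyze the RNA, then run three PCR cycles to make the cDNA double-stranded. Use 0.3 µM modified oligo-dT primer and 0.3 µM biotin-TEG primer matching the TSO. Do not substitute plain primers, as the modification should be present through both reactions.

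5. Purify the cDNA. Release the tags with 10 units of EcoP15I in 50 µl for 16 hours at 37°C.

6. Capture the fragments on streptavidin, and ligate 100 pmol of adaptor with a degenerate two-base 5′ overhang, which pairs with the varied cut ends.

7. Amplify for twelve cycles from the ligated adaptor and the TSO handle. The beads can also retain biotinylated poly(A)-end fragments, so this primer pair is needed to select 5′ ends.

8. Cut the product of about 97 bp from a gel, since this is the length of the tag plus both SOLiD adaptors. Purify it and request 25-base reads from the ligated adaptor.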